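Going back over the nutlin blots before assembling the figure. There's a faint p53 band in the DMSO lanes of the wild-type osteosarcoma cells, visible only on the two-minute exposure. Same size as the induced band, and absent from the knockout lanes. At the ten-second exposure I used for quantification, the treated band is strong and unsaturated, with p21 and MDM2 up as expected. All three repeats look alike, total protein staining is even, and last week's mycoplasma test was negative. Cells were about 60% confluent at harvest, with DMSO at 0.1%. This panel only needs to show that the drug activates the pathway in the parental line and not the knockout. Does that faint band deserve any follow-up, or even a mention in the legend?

No, it needs neither. That faint band is basal p53, which wild-type cells make continuously and MDM2 keeps low, so you'd expect to see it on a long exposure. Its absence from the knockout lanes is a nice confirmation that the antibody is specific.

Use the ten-second exposure, with parental and knockout lanes shown at the same settings, and keep the two-minute image with the uncropped source data. If you plot the quantification, show p53 normalized to total protein instead of fold change over DMSO, since dividing by a nearly undetectable band gives an unreliable number.

With three consistent repeats and both p21 and MDM2 induced, you can go ahead and assemble the figure.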